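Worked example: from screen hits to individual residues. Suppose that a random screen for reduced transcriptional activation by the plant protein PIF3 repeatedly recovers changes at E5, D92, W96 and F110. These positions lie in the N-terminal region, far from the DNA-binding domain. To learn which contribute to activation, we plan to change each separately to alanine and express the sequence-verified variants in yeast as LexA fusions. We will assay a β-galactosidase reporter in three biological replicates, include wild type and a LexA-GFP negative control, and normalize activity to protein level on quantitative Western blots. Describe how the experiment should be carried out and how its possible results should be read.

If I imagine reaching a wrong answer despite clean controls, my first suspect is misfolding, which a Western blot cannot see. A single alanine would have to disable the whole fusion while leaving it abundant. That seems unlikely here. Acidic and aromatic residues like these are typical of disordered activation regions, with little stable fold to destroy, and LexA folds and binds DNA independently. Losing a short helix that contacts a coactivator would itself be a real contribution to activation.

My second suspect is normalization. If the LexA operators are nearly full, a variant with twice the protein could give unchanged output and appear half as active. That requires substantial abundance differences, which the blots would reveal, so I can guard against it by examining raw activity alongside the ratio.

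I would express wild type, E5A, D92A, W96A, F110A and LexA-GFP from the same vector in one LexA-operator lacZ strain. I would grow three independent transformants of each to mid-log phase, measure β-galactosidase within its linear range and correct for cell density. From the same cultures, I would quantify full-length fusion with anti-LexA, a loading control and a dilution series. After subtracting LexA-GFP background, I would report raw and protein-normalized activity relative to wild type.

I would read reduced activity with normal protein as evidence that the side chain contributes to activation, and near-background activity as a major requirement. I expect the clearest losses from W96A and F110A, with milder effects at the acidic positions, where charge is often redundant. Activity falling in proportion to protein is inconclusive, as is a low ratio caused only by extra protein. Wild-type activity means alanine is tolerated, and I would then rebuild the original screen substitution, which may have been harsher. Read this way, the plan should identify residues contributing to activation in yeast, with their role in plants still to be tested.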